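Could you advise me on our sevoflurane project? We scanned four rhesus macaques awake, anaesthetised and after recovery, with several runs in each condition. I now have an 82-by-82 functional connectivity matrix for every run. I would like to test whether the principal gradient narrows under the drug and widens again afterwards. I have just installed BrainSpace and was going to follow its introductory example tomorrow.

With so few regions, the standard settings could overlook real narrowing, so write down a broader plan today. Make cosine at sparsity 0.9 your primary analysis. Alongside it, run normalized angle at sparsity 0.9, 0.5 and 0.1, retaining 10%, 50% and 90% of connections. Keep alpha at 0.5, as tuning it gains little. Should any graph fragment, increase density for every run.

Compare maximum minus minimum within each configuration, accounting for repeated runs per animal, and publish all standardized effects. Support for cosine is still limited, so look for narrowing and recovery across configurations.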